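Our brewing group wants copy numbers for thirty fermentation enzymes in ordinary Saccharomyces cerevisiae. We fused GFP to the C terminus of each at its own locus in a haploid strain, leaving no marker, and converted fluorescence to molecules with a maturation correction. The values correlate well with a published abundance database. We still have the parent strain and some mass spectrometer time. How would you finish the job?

Spend that instrument time finding out whether tagging changed the amounts. Your counts describe fusions, and the correlation would look just as good if every one had fallen by half.

Losses of about that size are the provisional expectation for C-terminal mNeonGreen-3xFLAG in Synechococcus elongatus. Most yeast proteins seem to tolerate tagging better, so you need your own factor.

1. Choose several unrelated enzymes, plus any whose numbers are critical.
2. Grow those strains alongside the parent under matched conditions, with about four replicates each.
3. Quantify shared native peptides in whole-cell lysates. Normalize to the bulk proteome, because an untagged partner can decline with its tagged neighbor.
4. Calculate r as tagged abundance divided by parental abundance, then divide each fluorescent count by its r.
5. Extend a common factor to the remaining enzymes only if the ratios agree. Otherwise, measure them individually.
6. Blot for free GFP, which inflates counts, and check your final values as ratios against absolute measurements from similarly grown untagged yeast.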